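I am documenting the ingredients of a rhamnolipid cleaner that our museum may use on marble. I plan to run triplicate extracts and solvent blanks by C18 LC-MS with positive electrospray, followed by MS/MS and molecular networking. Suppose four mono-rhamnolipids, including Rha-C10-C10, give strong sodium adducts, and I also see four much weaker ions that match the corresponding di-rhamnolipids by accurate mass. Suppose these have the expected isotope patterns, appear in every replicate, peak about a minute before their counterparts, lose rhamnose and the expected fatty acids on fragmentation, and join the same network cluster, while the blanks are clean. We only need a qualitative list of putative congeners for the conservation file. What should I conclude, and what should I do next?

The four weak ions are most likely real di-rhamnolipids. The strongest alternative is that they form in the electrospray source from the abundant mono-rhamnolipids, since such products can have convincing masses, isotope patterns and fragments, and would recur in every replicate. But anything made in the source must appear when its parent elutes. Your ions peak about a minute earlier, so they were already separate compounds on the column. Earlier elution is also what an extra polar sugar should cause on C18.

The reverse artefact, in which di-rhamnolipids lose a sugar and masquerade as mono-rhamnolipids, fails for the same reason, as the strong mono-rhamnolipid peaks have their own retention times. Carryover or solvent contamination is unlikely with clean blanks and consistent extracts. Unrelated ingredients could match one accurate mass by chance, but hardly four with the right sugar and fatty acid losses and the same retention shift. The network cluster adds little independent support, because it is built from those same spectra, but you do not need it to carry the argument.

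Weak signals are no reason for doubt in themselves. Commercial rhamnolipids commonly contain both classes, in proportions that depend on the producing strain and processing, and sodium adduct intensities are not a direct measure of those proportions. Your data may leave chain order and stereochemistry unresolved, and minor congeners could have escaped detection, but neither limit undermines a qualitative list of putative components.

I would record all eight in the conservation file as putatively identified congeners, four mono-rhamnolipids and four di-rhamnolipids, with their retention times, adducts, mass errors and diagnostic fragments. If the results come out as you describe, no standards or further runs are needed for this purpose, and you can write up the entry.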